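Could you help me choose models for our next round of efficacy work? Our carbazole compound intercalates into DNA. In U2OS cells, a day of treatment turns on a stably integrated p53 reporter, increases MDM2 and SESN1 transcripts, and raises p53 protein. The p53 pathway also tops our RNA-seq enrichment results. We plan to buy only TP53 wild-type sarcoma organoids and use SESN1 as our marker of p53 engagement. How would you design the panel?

Hold the order until you know whether this response needs p53, because both choices rest on that. Nucleosome-destabilizing intercalators can activate integrated reporters without p53, and at least one also induces endogenous targets that way. Your reporter, qPCR and enrichment could all reflect that one effect, even while p53 protein accumulates. The evidence comes from a few cell lines, and other labs' results are mixed, so test your own compound.

1. Compare parental U2OS with pooled p53-knockout clones, measuring the reporter and transcripts. This is the deciding experiment. Verify protein loss after drug treatment, since resting p53 is scarce. Dominant-negative p53 offers a second check.

2. Include bleomycin, which breaks DNA without evicting histones and should activate only the parental reporter. CBL0137 should activate it in both lines. Doxorubicin damages both DNA and chromatin, so it cannot distinguish them.

3. Space doses closely, because the response may rise and fall within about a threefold range. Check overall transcription by ethynyl uridine incorporation.

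4. Normalize to cell number, then report treated/vehicle and treated minus vehicle for each genotype. Knockout can cut basal reporter output by hundreds of times, so similar ratios can hide very different outputs. Make sure knockout readings exceed background.

5. Judge each readout separately. Loss of induction shows p53 dependence. Persistence shows an independent component, although p53 may still contribute in parental cells.

6. If induction persists, look for histone loss from chromatin or FACT moving into the chromatin pellet. Run comet assays, γH2AX and p53 serine 15 phosphorylation alongside. These should stay near baseline if only chromatin is damaged.

Keep SESN1 as a p53 marker only if its induction needs p53. If the response survives knockout, these data give you no reason to exclude TP53-deficient organoids. Either way, compare viability between genotypes before ordering, since transcription alone does not establish what kills the cells.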